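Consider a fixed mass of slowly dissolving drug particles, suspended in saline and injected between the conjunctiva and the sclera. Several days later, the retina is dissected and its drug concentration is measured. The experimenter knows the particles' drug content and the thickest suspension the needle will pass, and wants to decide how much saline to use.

Retinal concentration roughly follows recent inward flux. In a simple saturated-depot model, that flux is proportional to covered area, which seems to favour dilution. However, loss to conjunctival blood and lymph also grows with area. Depot lifetime, dose/(inward flux + loss rate), therefore shrinks. By sampling day, a wide deposit may be spent while a compact one still delivers, giving severalfold higher levels.

Hence start at the smallest reproducible volume, bounded below by dose/(loading fraction × maximum solids concentration). This mechanism remains unverified, so assay residual depots early and late at two volumes.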